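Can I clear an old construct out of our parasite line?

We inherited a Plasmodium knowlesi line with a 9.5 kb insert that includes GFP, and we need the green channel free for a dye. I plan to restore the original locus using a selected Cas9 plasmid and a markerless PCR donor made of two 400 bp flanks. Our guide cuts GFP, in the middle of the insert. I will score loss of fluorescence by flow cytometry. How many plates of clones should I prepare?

Probably just one, if you extend both flanks to at least 800 bp. With arms nearly 5 kb from the cut, that should raise the edited share roughly fourfold, to about half, without another guide. Mass screening is probably unnecessary because cut parasites that fail to use the donor generally die.

This estimate is thinly supported, so measure the nonfluorescent fraction of parasites, p, after recovery. Screen at least ln(0.05)/ln(1 − p) clones for 95% confidence of finding one, then confirm the restored locus and loss of the insert.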